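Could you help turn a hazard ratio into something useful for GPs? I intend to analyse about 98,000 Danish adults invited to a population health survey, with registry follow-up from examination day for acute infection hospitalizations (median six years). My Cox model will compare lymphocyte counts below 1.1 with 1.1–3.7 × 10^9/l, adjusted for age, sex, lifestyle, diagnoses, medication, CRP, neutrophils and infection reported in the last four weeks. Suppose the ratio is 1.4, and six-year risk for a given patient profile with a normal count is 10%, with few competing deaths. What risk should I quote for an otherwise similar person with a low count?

I need to apply the ratio to the cumulative hazard and then convert back to risk. A six-year risk of 10% corresponds to a cumulative hazard of about 0.105. Multiplying by 1.4 gives 0.148, so the risk is 1 − 0.9^1.4, or 13.7%. Simple multiplication gives 14%, which is close because few people have a first admission and the pool at risk is barely depleted.

Could deaths remove people before they are admitted? If roughly 3% died first, spread over the six years, ignoring them would overstate risk by only about 0.2 percentage points. That is small beside an excess of 3.7 points, although it would matter more in frail patients.

I also wonder whether the effect fades sooner than the model assumes, since some low counts reflect passing illness. Adjustment for recent infection, CRP and neutrophils limits that. Besides, a four-week window is only about 1% of follow-up, so its hazard would have to be roughly thirtyfold higher to generate the whole excess. A ratio estimated over about six years should serve well for a six-year prediction, and it already reflects the variability of a single count, which is what a GP will have.

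I would quote about 14% over six years, compared with 10% for an otherwise similar person with a normal count. That is roughly four extra people hospitalized with infection per hundred, or one per 27. I would present it as the risk associated with an incidental low count, with an interval derived from the fitted model.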